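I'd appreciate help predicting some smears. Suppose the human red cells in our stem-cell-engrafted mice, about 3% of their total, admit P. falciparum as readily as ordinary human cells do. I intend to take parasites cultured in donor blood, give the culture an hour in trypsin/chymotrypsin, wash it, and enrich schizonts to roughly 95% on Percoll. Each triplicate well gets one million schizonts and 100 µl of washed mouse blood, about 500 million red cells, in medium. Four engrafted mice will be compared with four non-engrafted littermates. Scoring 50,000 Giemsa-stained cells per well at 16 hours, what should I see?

Let's put the populations side by side. Each well holds about 15 million human cells made in the mouse, 485 million mouse cells and one million schizonts. Scoring 50,000 cells samples one ten-thousandth of that, so we see about 1,500 human cells and the offspring of 100 schizonts.

Could donor cells carried through the Percoll supply the rings? At 95% purity we add roughly 50,000 per well, or five per count. The engrafted human cells outnumber them 300 to one, and the proteases have stripped receptors needed for efficient invasion. Even if all five were infected, they would contribute little, and the littermate wells would receive them too.

Next, do we run out of merozoites or targets? Our 100 schizonts release roughly 1,500 to 2,000 merozoites, which stay invasive for only minutes. Pure human blood might yield 300 to 800 rings. Here only one neighbour in 33 is human, so many merozoites will expire first. Allowing one to several contacts each, we get roughly 10 to 100 rings, leaving most human cells free. Sixteen hours allows mature schizonts to rupture, but not a second cycle.

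What about the mouse cells? Some strains can enter them inefficiently, and at 32 to one, entry at about 3% of the human efficiency would match our signal. They are poor hosts for sustained development, so I expect fewer healthy rings from them, but this is the least certain term. Giemsa won't reliably distinguish the host species, so the littermates are our measure of it.

We should therefore see young rings in wells from all four engrafted mice, roughly tens per 50,000 cells. That is about 0.02 to 0.2% overall, or 1 to 7% of the human cells. Littermate smears should show far fewer, probably none to a handful, with occasional residual schizonts and pigment in both groups. The excess would reflect invasion of human cells made in the mice.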